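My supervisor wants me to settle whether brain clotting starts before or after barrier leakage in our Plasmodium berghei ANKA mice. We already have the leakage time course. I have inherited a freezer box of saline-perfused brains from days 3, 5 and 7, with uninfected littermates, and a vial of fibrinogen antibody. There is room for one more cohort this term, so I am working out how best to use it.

The order of events depends on catching the very first coagula, and the freezer box probably cannot do that. At that stage they are loose and fleeting, whereas a perfused brain keeps what was firmly stuck. I could be days late and wrongly put leakage first. More perfused littermates would not help.

So the new cohort goes to live two-photon imaging, without heparin, beginning on day 2 and including uninfected mice. I will give intravenous green fluorescent fibrinogen, 100 µL at 1.5 mg/mL, two days and one day beforehand. Plasma gets labelled with 2% Evans blue, 4 mL/kg intraperitoneally. After thinning the skull with frequent irrigation, I need four to six stacks and 15–45-minute time series. Each mouse gets separate scores for drifting aggregates, fixed occlusions and dark, unflowing segments.

Afterwards I will perfuse and stain these brains, because the case for washout is still slim and I can check it. I will compare leakage with the first live coagula, limiting my claim to superficial cortex, and report stable deposition separately.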